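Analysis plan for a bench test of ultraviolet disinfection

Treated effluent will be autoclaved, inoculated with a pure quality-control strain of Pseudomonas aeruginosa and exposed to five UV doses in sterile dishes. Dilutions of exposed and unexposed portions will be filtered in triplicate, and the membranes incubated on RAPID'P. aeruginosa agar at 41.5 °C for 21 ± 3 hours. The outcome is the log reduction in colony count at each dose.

Colonies will be counted directly on the membranes. Such counts need further confirmation when effluent contains its living background flora, because other species can form target-coloured colonies on a filter. Many of them fail when restreaked onto the agar itself, which makes that step useful for natural samples. Here the effluent is autoclaved before a single strain is added. There are no other organisms for restreaking to remove, so it will not be performed.

We will select membranes with 10–80 colonies and count all colonies, regardless of shade. Concentration will be the count divided by the volume of original sample filtered, allowing for dilution. Log reduction will be log10(N0/N), where N0 is the unexposed concentration and N is the concentration after exposure. We will report the mean and range for each dose. Where no colonies appear, the reduction will be given as a lower bound based on the detection limit.

Uninoculated autoclaved effluent will be filtered with every run. Any growth on this blank will lead to the run being repeated.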